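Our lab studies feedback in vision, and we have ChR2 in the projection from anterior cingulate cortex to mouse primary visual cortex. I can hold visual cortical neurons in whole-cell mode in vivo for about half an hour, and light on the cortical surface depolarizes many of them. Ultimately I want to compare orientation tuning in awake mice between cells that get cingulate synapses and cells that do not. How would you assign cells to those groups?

I recommend calibrating an EPSP latency cutoff with bright light and 1 mM topical tetrodotoxin (TTX) alone, then using only latency in your tuning experiments. Under strong illumination in vivo, direct EPSPs continue after spikes are blocked, while those passing through other neurons cease. The familiar slice protocol suits this job poorly: its 4-aminopyridine (4-AP) is a convulsant you are unlikely to need, and its micromolar TTX might leave deep circuits active, creating false connections.

1. Set aside about 15 cells for calibration. In each, measure EPSP size and onset using single 2 ms pulses and brief trains, at about 20 mW in a spot about 400 µm in diameter. Resist turning the power down, because that can slow direct responses.
2. Add the TTX to the craniotomy and wait until depolarizing current produces no action potentials.
3. Replay the stimuli. Assign the cell to the connected group if an EPSP remains. Otherwise, record it as having no detectable direct input, since a weak synapse could go unnoticed.
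4. Finish some recordings with topical 20 mM NBQX and 30 mM AP5, which should remove the remaining response. Afterward, examine visual cortex for ChR2-positive cell bodies, whose output could be mistaken for feedback.
5. Pick the baseline latency that best distinguishes the groups. Direct responses will probably begin within about 5 ms.
6. In awake mice, deliver the same light, classify each neuron by that cutoff, and measure its tuning. If the calibration latencies overlap appreciably, measure tuning first and end each recording with the TTX test.

This approach has been established only in motor cortex, and the minimum TTX dose has not been determined. Check, if you can, that it reproduces a known connection pattern in visual cortex. Calibrate afresh if you record deeper, reduce the light or get weaker expression. If an established direct input disappears in TTX, troubleshoot illumination and expression before you turn to 4-AP.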